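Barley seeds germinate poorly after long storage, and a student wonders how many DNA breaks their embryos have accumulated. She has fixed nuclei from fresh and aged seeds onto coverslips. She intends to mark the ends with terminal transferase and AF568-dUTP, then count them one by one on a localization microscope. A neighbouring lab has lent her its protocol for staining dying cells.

1. Which step matters most, and how is it done?

The labelling reaction matters most. Use 50 µM dye-dUTP with only 10 µM total dNTPs for about 12 hours at 37 °C.

2. Why would a one-hour, dNTP-rich cell death protocol fall short?

Natural nucleotides probably outrun the bulky fluorescent one, producing some tails without dye. Massively fragmented nuclei still glow, but individual breaks go uncounted.

3. Will these conditions suit barley?

That is uncertain. She should vary duration and dNTPs within one seed lot, seeking a plateau in background-subtracted counts with little enzyme-free signal.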